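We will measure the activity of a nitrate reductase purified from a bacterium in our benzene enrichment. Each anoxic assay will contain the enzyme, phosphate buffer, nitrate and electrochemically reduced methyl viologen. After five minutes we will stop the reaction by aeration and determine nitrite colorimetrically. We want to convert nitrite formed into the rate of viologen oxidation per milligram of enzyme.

We will use the ordinary stoichiometric conversion. Nitrite misleads in a diluted, mixed benzene enrichment, where it can accumulate before the intended donor is touched. This cell-free mixture contains just one donor, and the enzyme stops at nitrite.

Each nitrite requires two electrons, and each reduced viologen supplies one. After subtracting an enzyme-free blank, we will calculate specific activity as 2 × µmol nitrite/(minutes × mg enzyme), working within the linear range. We will report the result as µmol of viologen oxidized per minute per milligram.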